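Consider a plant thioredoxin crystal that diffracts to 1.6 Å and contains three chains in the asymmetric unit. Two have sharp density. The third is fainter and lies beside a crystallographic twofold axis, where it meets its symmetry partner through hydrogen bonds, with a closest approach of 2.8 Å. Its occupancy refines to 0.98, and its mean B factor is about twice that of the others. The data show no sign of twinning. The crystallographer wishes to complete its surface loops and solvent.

Bragg intensities describe the average of all the unit cells in a crystal. When a molecule with occupancy near 1/n competes with its symmetry mate for the same space, the map therefore shows both at once. Such a molecule can be rebuilt in a temporary n-fold supercell, using reindexed data and a complete set of free-R flags so that REFMAC5 calculates the missing terms.

In this example, however, the occupancy is essentially one, and the partners meet at normal hydrogen-bonding distance. Both are present together, each in its own volume. The faint density is explained by the higher B factors, and there are no superimposed images to resolve.

The chain should be completed in the measured cell by the usual procedure. Fix its occupancy at 1, and fit the loops in Coot using the 2mFo−DFc and difference maps, lowering the contour modestly where needed. Refine coordinates and B factors, adding TLS parameters if they help. Place waters where peaks have sensible hydrogen bonds, leave unsupported residues unbuilt, and finish by checking geometry, rotamers and R-free.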